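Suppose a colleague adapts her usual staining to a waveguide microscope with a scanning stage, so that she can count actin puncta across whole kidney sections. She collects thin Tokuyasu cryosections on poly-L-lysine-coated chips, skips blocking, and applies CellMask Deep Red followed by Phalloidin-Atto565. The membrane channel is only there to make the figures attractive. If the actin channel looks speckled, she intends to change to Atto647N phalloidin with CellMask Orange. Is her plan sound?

She should drop the CellMask. In this preparation, combining it with phalloidin can leave dense bright spots on the chip, which her count could mistake for actin puncta. Phalloidin without the membrane dye does not give them. Nobody knows why they form, but they occur with both of her phalloidin conjugates and both CellMask colors, so her fallback is no remedy. Co-staining would still serve for an overview of large structures, with single-stain controls and a look at the bare chip. For the count, she should stain fresh sections without the membrane dye.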